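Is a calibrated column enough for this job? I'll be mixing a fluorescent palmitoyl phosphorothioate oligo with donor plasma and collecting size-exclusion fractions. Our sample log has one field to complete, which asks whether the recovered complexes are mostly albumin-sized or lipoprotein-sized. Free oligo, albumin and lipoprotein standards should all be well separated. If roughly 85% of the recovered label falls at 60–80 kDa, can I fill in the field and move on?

Yes, you can enter "albumin-sized" on that result.

Elution position becomes misleading when someone uses it to name the carrier or to predict what will happen without albumin. A palmitate-conjugated phosphorothioate can remain mainly at 60–80 kDa in albumin-knockout mouse plasma, possibly on proteins such as histidine-rich glycoprotein or transferrin. A claim about which protein holds the oligo therefore needs selective depletion and add-back.

Your log asks only for the size class of the complexes you recover, and that is what the column measures. Whether the label sits on albumin, on another protein of similar size or on several at once, your entry is the same. It also stays the same if some lipoprotein complexes come apart during the run, since the field concerns recovered material. You have no need for affinity measurements or albumin-free plasma.

Run your standards and free oligo as usual, integrate the fluorescence in each size window, and divide by the total recovered signal. If the 60–80 kDa window dominates, complete the field and go on to the next sample.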